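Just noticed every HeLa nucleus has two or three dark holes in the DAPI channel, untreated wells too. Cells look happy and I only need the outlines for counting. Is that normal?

Yes, that's normal. Those are almost certainly nucleoli, which are packed with RNA and protein but contain relatively little DNA, so they look dark with DAPI. Two or three per nucleus is typical for HeLa, often with a brighter rim of chromatin around each. There's no need to change your staining or culture.

They only matter if your software treats them as background or splits one nucleus into several, which is easy to prevent:

- In Fiji, apply a Gaussian blur with a sigma of about 2 pixels, threshold with Otsu, and run Fill Holes. Do that before Watershed, because unfilled holes can cause false splits.
- Count with Analyze Particles, using a minimum area of around 40 to 50 square microns to exclude debris. Check that the image is calibrated, and treat nuclei on the edges the same way throughout.
- If you use CellProfiler, keep hole filling switched on in IdentifyPrimaryObjects and separate touching nuclei by shape, since the dark patches can mislead intensity-based splitting.

Overlay the outlines on three or four images, including a crowded field and a treated well, and compare with a quick manual count. If they agree within a few percent, run the whole batch with those settings. For fields too crowded to threshold cleanly, StarDist's pretrained fluorescent nuclei model usually works well.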